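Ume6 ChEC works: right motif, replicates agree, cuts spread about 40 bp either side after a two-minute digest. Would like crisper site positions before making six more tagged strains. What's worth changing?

Shorten the digest first. Two minutes gives MNase time to nibble outwards from its first cuts, although some spread is inevitable because it cuts beside the bound protein. I'd work in this order:

1. Replot the existing data as single-base fragment ends, aligned on oriented Ume6 motifs. Compare fragments under about 100 bp with longer ones. A protected centre between two cleavage peaks may already give you the positions you need.
2. Run 10, 20, 30 and 60 seconds alongside your two-minute digest, with a no-calcium sample and matched free MNase. Have tubes of stop buffer ready, and choose the earliest point that reproducibly recovers your strong sites, even if the gel shows little digestion.
3. If that is too fast to handle or still broad, reduce calcium from the usual 2 mM to about 0.2 to 0.5 mM, or digest on ice, and repeat the time course. Check that your cleanup retains short fragments.
4. If the width stays the same at the earliest times, it probably reflects the position and flexibility of the tagged terminus and the surrounding proteins. Tagging the other end may change the pattern. A shorter linker is unlikely to sharpen it and can abolish cutting, possibly by leaving MNase unable to reach DNA.

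Build the six with the standard linker of about 33 residues, including 3xFLAG. The effect of shortening depends on the protein, so try it only alongside each factor's long version. If you need to separate sites within about 40 bp of each other, ChIP-exo is the better tool.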